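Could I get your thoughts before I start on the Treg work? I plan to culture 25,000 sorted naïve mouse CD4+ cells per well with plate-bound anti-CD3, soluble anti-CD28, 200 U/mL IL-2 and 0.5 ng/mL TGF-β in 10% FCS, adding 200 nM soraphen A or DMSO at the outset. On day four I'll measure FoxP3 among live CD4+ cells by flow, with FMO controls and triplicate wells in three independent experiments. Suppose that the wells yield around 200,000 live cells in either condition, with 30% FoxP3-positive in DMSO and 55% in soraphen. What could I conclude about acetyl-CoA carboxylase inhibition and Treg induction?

If this experiment misled despite clean FMO controls, the likeliest cause would be selection, since losing FoxP3-negative cells raises the positive percentage without creating any Tregs. The counts test this. DMSO wells contain about 60,000 positive and 140,000 negative cells. Reaching 55% solely by killing or slowing negative cells would leave about 109,000 cells in total. Instead, soraphen wells contain 200,000, of which 110,000 are positive, so the absolute Treg yield has nearly doubled.

Equal totals could still conceal a compensating exchange, with negative cells held back and positive cells expanding into the spare capacity. That would require almost one extra doubling of the positive cells, closely matching the loss of negatives, under a drug that restricts lipid synthesis. With abundant IL-2 and eightfold net expansion in both conditions, this is less plausible than a shift in differentiation, although a division-tracking dye could examine it.

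The supported conclusion is that acetyl-CoA carboxylase inhibition by soraphen A promotes FoxP3-positive Treg induction under low TGF-β, increasing both frequency and number about 1.8-fold without reducing live yield. Suppressive function and stability would need their own assays.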